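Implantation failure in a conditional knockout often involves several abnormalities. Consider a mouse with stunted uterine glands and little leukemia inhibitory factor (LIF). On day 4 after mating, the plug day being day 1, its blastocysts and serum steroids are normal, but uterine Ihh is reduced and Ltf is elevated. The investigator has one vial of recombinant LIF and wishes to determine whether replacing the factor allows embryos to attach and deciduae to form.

Replacement should follow the mutant's own receptivity. Weak progesterone signaling can delay priming, so conventional day 4 dosing may fail in a rescuable uterus. Inject when Ihh and Ltf approach day 4 control values. Without further profiling, choose day 5, giving 50 µg intraperitoneally and scoring attachment against vehicle-treated mutants on day 6. This default derives from a single line and assumes that priming eventually recovers. Where decidualization remains weak, test longer priming by inducing diapause with ovariectomy on day 4 and daily progesterone, then giving estradiol plus LIF on day 9.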